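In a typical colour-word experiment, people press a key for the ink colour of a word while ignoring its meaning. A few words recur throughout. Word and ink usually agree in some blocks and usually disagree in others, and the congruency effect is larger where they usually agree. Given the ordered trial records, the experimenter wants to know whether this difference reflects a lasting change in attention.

Each word retrieves the response from its latest appearance, often several trials back, speeding responses that match. With k colours and congruent proportion p, matches have probability p on congruent trials and (1 − p)/(k − 1) otherwise. A matching benefit B therefore adds B[p − (1 − p)/(k − 1)] to the congruency effect, growing with p. Previous-trial covariates miss these longer lags.

So code each trial's match as ±0.5 and add it to a multilevel response-time model containing `congruency * block_type`. If the interaction vanishes, retrieval suffices. Findings differ between labs, so compare both fits yourself.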